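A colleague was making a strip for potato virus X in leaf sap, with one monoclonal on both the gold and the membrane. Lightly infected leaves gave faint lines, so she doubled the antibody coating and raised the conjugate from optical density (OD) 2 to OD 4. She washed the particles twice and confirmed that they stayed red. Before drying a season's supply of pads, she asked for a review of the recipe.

Titrate coating and conjugate dose together, going below the original settings, before drying any pads. Either increase could weaken her line. The gold reaches the virus first and can apparently cover the sites the membrane antibody needs. Washing, stable color and a repetitive viral coat do not rule this out.

She should find the lowest coating that protects OD 1 gold against salt, then make blocked, washed batches at 0.5, 1, 1.5 and 2 times that amount. After checking their spectra for aggregation, she should run each at OD 0.5, 1, 2, 4, 6 and 8, keeping volume constant. Every combination needs weakly infected and healthy sap, at least in duplicate. The winner is the strongest stable condition that leaves healthy sap blank. If it falls on an edge, she should extend the range.

Her increase might prove right, because the evidence is thin and labs disagree. Some strips peak near OD 0.5, while others improve until background intervenes at OD 4–6. Replicated sap dilutions will show whether the chosen recipe detects less virus than the original.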